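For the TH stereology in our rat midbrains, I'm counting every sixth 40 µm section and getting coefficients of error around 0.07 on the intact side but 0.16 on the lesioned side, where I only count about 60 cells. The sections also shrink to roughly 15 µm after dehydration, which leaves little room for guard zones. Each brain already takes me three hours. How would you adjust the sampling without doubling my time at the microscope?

I'd sample the lesioned side more densely and recover some time on the intact side. The fractionator allows different grids, provided each estimate uses its own sampling fractions.

- On the lesioned side, keep the frame size and cut the grid step to about 70% in both directions. That doubles the count to roughly 120 cells and should bring the CE near 0.11. Many frames will be empty and quick.
- On the intact side, widen the step by about 20%. You'll visit 30% fewer sites, with a CE around 0.08 to 0.09.
- Keep every sixth section. Counting only 60 cells gives a CE of about 0.13 by itself, so section spacing is the smaller problem.
- Use a 10 µm disector with a 2 µm top guard, leaving about 3 µm below. Measure thickness at every few occupied sites, and check the depth distribution of counts for lost caps or poor antibody penetration.

Try this on two brains first. For nearly complete lesions, counting the whole outlined area is often simpler, and every third section helps if survivors are patchy. If your mean squared CE is already well under half the squared coefficient of variation between lesioned animals, extra counting will buy little.

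For future batches, aqueous mounting with minimal air drying preserves more thickness.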